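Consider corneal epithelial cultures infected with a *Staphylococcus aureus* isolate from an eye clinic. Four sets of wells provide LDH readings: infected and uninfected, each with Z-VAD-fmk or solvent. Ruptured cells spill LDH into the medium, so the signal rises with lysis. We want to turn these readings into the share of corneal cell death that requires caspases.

Each infected reading is background plus infection-induced lysis. Subtracting the matching uninfected reading leaves D for drug and V for solvent, giving protection P = 1 − D/V.

Now write lysis as L(c, s), where c is caspase activity and s is the activity of staphopain A, a bacterial protease promoting apoptosis-like death. Z-VAD-fmk can lower both, to c′ and s′, so:

P = 1 − L(c′, s′)/L(c, s)

Thus P can be positive even if L is independent of c. Early bacterial counts do not depend on s, so normalising to them corrects nothing.

To remove s, use a staphopain A mutant beside its parent and complemented strain:

P(mutant) = 1 − L(c′, 0)/L(c, 0)

This denominator starts small, so sample until delayed lysis is measurable. A positive value implies another target, although cathepsins and calpains qualify too. Zero fits either direct inhibition or caspases downstream of staphopain. Separating those requires changing c alone, by knockout.

Inhibition is established for purified enzyme, so s′ inside cells is unknown and no fixed correction is available.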